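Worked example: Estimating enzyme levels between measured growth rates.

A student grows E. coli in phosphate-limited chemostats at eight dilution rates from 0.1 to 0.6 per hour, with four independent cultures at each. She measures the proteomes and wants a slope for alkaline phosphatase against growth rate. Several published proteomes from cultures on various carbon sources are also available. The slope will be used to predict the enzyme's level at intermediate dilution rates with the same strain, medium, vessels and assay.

Begin by asking what the slope must represent. When it stands for a gene's general growth response, as in a genome-wide comparison with chromosomal position, one study is a poor guide. Its particular conditions and errors can change the signs of slopes, and a precision-weighted average across studies is needed.

Here the predictions concern the very system that was measured. Its response to phosphate limitation is the quantity of interest, and the replicated cultures sample it directly. Averaging in slopes from carbon-source experiments would mix in different regulation and pull the estimate away from that target.

The student should therefore use an ordinary regression on her own data. She fits ln(fraction) = a + kμ, taking growth rate μ as the steady-state dilution rate and each culture as one observation. She reports k with its standard error and inspects the residuals for curvature. If a line is adequate, she estimates the enzyme's fraction as exp(a + kμ) within the measured range, exponentiating the limits of the usual prediction interval to express its uncertainty.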